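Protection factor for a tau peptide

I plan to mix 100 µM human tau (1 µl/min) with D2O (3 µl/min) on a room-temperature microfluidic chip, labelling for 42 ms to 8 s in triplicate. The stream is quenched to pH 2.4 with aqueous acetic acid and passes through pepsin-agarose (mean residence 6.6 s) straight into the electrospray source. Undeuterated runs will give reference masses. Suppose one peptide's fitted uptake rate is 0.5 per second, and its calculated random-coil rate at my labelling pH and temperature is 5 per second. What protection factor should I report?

Let's put the definition on the board: the protection factor is the random-coil rate divided by the observed rate. Before dividing, we should ask whether anything in this setup distorts the observed rate.

We might worry about back-exchange, since we quench in ordinary water, digest at room temperature and have only undeuterated references. Near pH 2.4, though, typical backbone amides take minutes to exchange even at room temperature, so in 6.6 s we would roughly expect a loss of a few percent, with perhaps some more in the source. More importantly, every labelling time passes through the same quench and digestion. Losing a fixed fraction lowers the plateau while leaving the rate constant essentially unchanged.

Our 1:3 mixing works the same way. We label in 75% D2O, so uptake can reach only about three quarters of the exchangeable amides. We would get into trouble by forcing the fit towards full deuteration, but we can let the amplitude float. At 0.5 per second, the half-time is about 1.4 s and the curve is about 98% complete by 8 s, so our own data define the plateau.

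Could slow mixing on the chip masquerade as protection? To make a rate of 5 per second look like 0.5, mixing would have to take a second or more. That is unlikely in a working mixer built for a 42 ms time point, and a delay of tens of milliseconds barely affects this curve.

So we divide 5 by 0.5 and report a protection factor of about 10, with no back-exchange correction to the rate. We should describe it as an apparent, peptide-averaged value at the stated pH and temperature. It indicates modest protection, consistent with transient structure or contacts in otherwise disordered tau.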